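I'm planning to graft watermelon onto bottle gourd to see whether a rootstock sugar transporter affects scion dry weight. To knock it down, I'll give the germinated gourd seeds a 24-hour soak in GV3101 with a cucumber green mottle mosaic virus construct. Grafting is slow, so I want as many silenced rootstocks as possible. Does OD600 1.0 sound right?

Best answer: You'll get many more at OD600 0.4. People use 1.0 for injecting cotyledons, but in a day-long soak of bottle gourd seeds it works much worse. Judged by bleaching with a phytoene desaturase marker, expect about one seedling in four to be silenced at 1.0, against nine in ten at 0.4. Most of your grafting effort would go into unsilenced rootstocks, diluting any effect on scion weight.

Run marker seeds alongside, confirm transporter knockdown in the rootstocks, and soak every group, including the empty-vector control, at 0.4.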